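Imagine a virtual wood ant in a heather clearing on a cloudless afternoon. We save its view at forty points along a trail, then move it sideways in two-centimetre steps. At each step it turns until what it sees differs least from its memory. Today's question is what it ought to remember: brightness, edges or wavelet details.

The usual approach is to race the features against raw greyscale, and that race is unfair. Brilliant sky against dark heather swamps the pixel differences. Our ant probably ends up aligning the outlines of the closest bushes, the very things that move most when it sidesteps. Its rivals have already turned blank sky into zeros.

So give pixels the same help. Take the renderer's sky mask, look it over, and write zeros there in both memory and current view. Leave the rest untouched, and make sure the skyline contrast really shrinks. At one degree per pixel, the apparent loser can now tie with edges and overtake wavelets. Plot raw greyscale too, but an encoding earns credit only by beating the adjusted version.

How do we score them? Call an error above 22.5 degrees a failure, and find the offset where a tenth of locations fail. Do that at half, one, two and four degrees per pixel. Look for wavelets to shine at the finest setting, where distant, stable plants give strong coefficients. Blurring removes that advantage.

These expectations rest on limited simulation, so add tilt and an obstruction before choosing your winner.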